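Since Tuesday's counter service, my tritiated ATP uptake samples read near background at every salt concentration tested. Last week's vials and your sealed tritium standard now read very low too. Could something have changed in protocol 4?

Yes, a changed protocol is my best bet. A low sealed standard puts the fault with the counter, so keep your vials for recounting. Run the tritium standard, a carbon-14 standard and a blank in protocol 4, then in an independent protocol with a wide window, and compare raw CPM and spectra.

1. If tritium is low only in protocol 4, its settings were probably reset. Compare them with a printout from before Tuesday, and restore tritium with a window of about 0 to 18.6 keV. Check the background subtraction and that the rack flag calls up the right protocol.
2. If raw CPM is normal but DPM is low, the quench correction is wrong. Reassign the tritium curve or rerun the quenched standards.
3. If tritium is low in both protocols, suspect calibration or the detector, especially if carbon-14 suffers less, since weak tritium pulses are lost first. Run the manufacturer's calibration. If that fails, the engineer should recheck the photomultipliers, high voltage and vial positioning.

An unquenched tritium standard should give roughly 60% efficiency after decay correction. Once it does, confirm that last week's vials match their original counts, then recount everything since Tuesday. Store the vials capped in the dark meanwhile, or use another counter. You probably won't need to repeat the salt series.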